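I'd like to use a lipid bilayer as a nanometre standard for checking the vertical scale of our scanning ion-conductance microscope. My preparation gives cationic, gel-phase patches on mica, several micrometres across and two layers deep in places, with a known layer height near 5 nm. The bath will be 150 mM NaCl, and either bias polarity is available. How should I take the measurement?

Start with the reference level, because your patch and its surroundings are unlike materials. If an incidental difference contributes to a reading, it gets booked as the quantity you wanted. Disease genes can seem unusually connected beside random genes partly because their biological functions differ, so analysts choose controls with matching functions.

Your unmatched control would be mica. The pipette's hovering distance depends on surface charge, being greatest near neutrality and smaller on either side. Strongly negative mica therefore looks sunken, and the patch can read over twice its height at −100 mV. You might rescale a perfectly good scanner.

Averaging with +100 mV still leaves nearly 9 nm, since the mica looks too low on average. The difference between polarities is useful for measuring charge contrast. For your calibration, use the step from the first layer to the second, where identical charges give identical hovering distances. Scan at both +100 and −100 mV, waiting 2–5 minutes after switching, and confirm that this step vanishes when you subtract the images.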